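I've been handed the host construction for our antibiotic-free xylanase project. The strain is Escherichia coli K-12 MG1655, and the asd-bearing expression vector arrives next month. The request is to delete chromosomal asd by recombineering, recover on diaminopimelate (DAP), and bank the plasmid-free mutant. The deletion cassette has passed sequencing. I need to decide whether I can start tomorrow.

My only question is whether feeding will keep the mutant alive. In Vibrio natriegens it apparently does not, possibly because DAP is poorly imported, and there I would put in a complementing gene before removing the last chromosomal copy. But this is E. coli K-12, whose asd mutants are routinely grown on DAP, so I have no reason to wait for the vector.

I'll start tomorrow, with DAP in the recovery broth and plates. After checking the junctions and confirming DAP dependence, I'll bank the strain and transform it next month.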